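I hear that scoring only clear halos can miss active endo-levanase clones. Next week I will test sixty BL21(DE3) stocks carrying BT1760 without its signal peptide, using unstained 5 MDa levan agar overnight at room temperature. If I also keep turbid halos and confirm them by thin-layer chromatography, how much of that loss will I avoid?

You will retain the active clones that would have been rejected because their halos were turbid. That could be a substantial rescue, since even highly active cultures of your strain can look this way, but the fraction depends on your stocks. The change does nothing for a stock with no visible zone.

Cloudiness only makes a stock a candidate. Chromatograph melted plugs from each halo alongside distant agar and an empty-vector control. Keep both halo types, and count as positive those with an oligosaccharide ladder that neither comparison shows.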